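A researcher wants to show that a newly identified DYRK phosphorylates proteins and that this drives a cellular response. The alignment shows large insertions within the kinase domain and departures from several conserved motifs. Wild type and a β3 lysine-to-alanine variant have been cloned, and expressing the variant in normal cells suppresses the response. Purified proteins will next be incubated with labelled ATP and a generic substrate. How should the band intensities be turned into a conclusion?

The altered motifs and insertions are what matter here. Removing the β3 lysine usually cripples a kinase because that residue positions ATP, but a remodelled core may depend on it less. Such a mutant can remain about half active. The evidence is narrow, and the proposed explanation, a rigid, pre-activated core, is uncertain.

Under linear conditions, a band has intensity S = B + kEt, where B is background, k is specific activity, E is enzyme amount and t is time. A mock purification estimates B. With E and t matched, subtraction and division give:

Percentage activity = 100 × (mutant − mock) / (wild type − mock).

Using the lysine mutant as B assumes that its k is zero. If it is really half active, half the true signal is subtracted away.

Suppression in cells cannot supply k, since it also depends on abundance, partner binding and the substrates involved. A half-active protein can therefore be strongly dominant negative while a nearly inactive one has no effect. The control has to be found by measurement:

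1. Build the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant, substitutions at atypical loop residues and a catalytic-aspartate mutant. Include changes back to consensus, which can also reduce activity.
2. Find a good generic substrate with wild type, and establish the linear period with a time course.
3. Assay all proteins together at equal amounts, with the mock. Use one unsaturated exposure, a shared linear axis and enough replicates to resolve a twofold difference.
4. Apply the formula and select a well-behaved mutant near background. Low readings from other mutants also argue against a shared contaminant explaining the lysine mutant's signal.
5. Compare each mutant's activity with its phenotype, transgene RNA, total transcript and, where possible, protein. Check viability if the response is growth arrest.
6. Confirm any residual activity on a native substrate when one is available.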